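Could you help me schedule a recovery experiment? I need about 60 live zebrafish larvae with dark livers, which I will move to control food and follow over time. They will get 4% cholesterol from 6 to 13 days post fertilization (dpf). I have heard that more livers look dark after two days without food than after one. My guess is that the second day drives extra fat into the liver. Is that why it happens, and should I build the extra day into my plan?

Yes, build it in. After a 48-hour fast, nearly all larvae on that diet have dark livers, while fasted controls stay clear. Selecting at 14 dpf, fed or fasted, would cost you about a quarter to a third of your candidates.

Your explanation goes beyond what is known, though. Fasting is probably responsible, but the larvae are also a day older, and the second day has not been shown to add lipid. Oil Red O already stains roughly nine in ten cholesterol-fed livers after a 24-hour fast, so a clear liver can still contain fat. The schedule gives you more dark livers whichever explanation is right.

1. Prepare food with 4% added cholesterol by weight, and make control food the same way without the addition. Do not raise the dose to save time, since about a third of livers are clear in fed larvae even at 8%.
2. Divide siblings between the diets and feed twice daily from 6 to 13 dpf.
3. After the final meal, move both groups to clean water and give no food for 48 hours.
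4. At 15 dpf, image under transmitted light with exposure and white balance fixed. Divide each liver's mean gray value by that of the neighboring muscle to get its baseline.
5. Select the dark larvae and start them on control food, keeping the control siblings alongside. Stain a subset at later time points, because age and feeding will have changed and a clearing liver alone will not prove fat loss.

The pattern holds in several stocks, but within a single laboratory, so run one clutch through the first four steps and score it blind. If the diets separate poorly, check food preparation and intake, and stain with Oil Red O. If nearly all cholesterol-fed livers are dark and controls are clear, go ahead and select your 60 larvae after the 48-hour fast.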